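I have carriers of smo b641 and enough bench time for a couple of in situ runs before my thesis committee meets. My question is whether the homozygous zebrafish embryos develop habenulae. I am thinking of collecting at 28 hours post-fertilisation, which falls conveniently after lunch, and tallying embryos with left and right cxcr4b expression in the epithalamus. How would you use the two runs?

Spend one run on cxcr4b at 36 hours and the other on brn3a at 48 hours, even though the first means an evening fixation.

Your allele keeps a cxcr4b patch on each side of the midline at 28 hours, so your tally would make the homozygotes look normal. Pineal projection neurons are the probable source. What can be recognised as habenular that early is a handful of left-sided cells at most, even in siblings. The later loss of habenular markers was established with another allele, hi229, so your runs will test it directly in b641.

Split the clutch between the two ages and include stage-matched siblings in both. For cxcr4b, look past the pineal to the lateral domains and record whether they are full, diminished or missing. Siblings must stain there, and mutants must stain in the eye. For brn3a, use the tectum to verify the stain. Both internal controls may be paler in mutants.

If the controls work and both habenular markers are diminished or missing, tell your committee that habenular development is disrupted.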